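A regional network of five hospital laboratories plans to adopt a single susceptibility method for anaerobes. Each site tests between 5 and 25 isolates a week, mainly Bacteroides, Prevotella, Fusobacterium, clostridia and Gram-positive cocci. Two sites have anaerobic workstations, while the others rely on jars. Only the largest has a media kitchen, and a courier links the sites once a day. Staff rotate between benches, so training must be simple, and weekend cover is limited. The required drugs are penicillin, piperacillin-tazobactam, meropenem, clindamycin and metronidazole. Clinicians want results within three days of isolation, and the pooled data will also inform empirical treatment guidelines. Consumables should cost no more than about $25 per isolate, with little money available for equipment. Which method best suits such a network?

I would adopt EUCAST disk diffusion at all five sites. It covers your five drugs, works in jars, is easy to teach and should fit comfortably within $25 per isolate.

Buy ready-poured fastidious anaerobe agar with 5% defibrinated horse blood, use a McFarland 1.0 inoculum, and incubate anaerobically at 35 to 37°C for 16 to 20 hours. The disks are benzylpenicillin 1 unit, piperacillin-tazobactam 30/6 µg, meropenem 10 µg, clindamycin 2 µg and metronidazole 5 µg. Incubation cannot be extended, so arrange a brief Saturday reading for Friday's plates.

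The main limitation is species coverage. The method was first validated for Bacteroides, Prevotella, Fusobacterium necrophorum, Clostridium perfringens and Cutibacterium acnes, so check the current tables for your other clostridia, fusobacteria and cocci. Courier uncovered species and poor growers to the largest site for gradient strips, accepting that these will cost more and may take longer. Strips can miss penicillin resistance in fastidious anaerobes, so cross-check susceptible Gram-negative isolates with nitrocefin, and retest a random sample of all strip-susceptible isolates by agar dilution before those penicillin figures inform guidelines.

Run Bacteroides fragilis ATCC 25285 and C. perfringens ATCC 13124 as controls. Check anaerobiosis with C. perfringens DSM 25589, because traces of oxygen cause false metronidazole resistance.

Commercial broth microdilution is the better choice if you need MICs for everything, but it is dearer and usually takes 48 hours. Before launch, have every site test the same 20 isolates, and record zone diameters so the pooled data survive breakpoint changes.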